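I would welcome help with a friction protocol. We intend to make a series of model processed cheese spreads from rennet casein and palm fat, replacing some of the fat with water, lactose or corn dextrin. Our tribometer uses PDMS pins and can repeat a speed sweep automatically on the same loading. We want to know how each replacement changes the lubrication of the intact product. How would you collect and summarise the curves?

Most people would run several sweeps, throw away the first as running-in and average the rest, or else average them all. With these spreads, both habits blur the comparison you want. The boundary friction peak is lower and narrower once the sample has been through a sweep, and the size of that change depends on the recipe. Full-fat, water-replaced and lactose-containing spreads all drift, while those with corn dextrin as the sole replacer change less, especially at higher dextrin levels. You would be combining intact and sheared behaviour, or seeing only the latter, with a different error for each formulation.

I would work this way.

1. Clean the surfaces and load a fresh 1 g aliquot. Use the same temperature and load throughout; 7 N in total on three pins is suitable. Do not run a warm-up sweep on the aliquot you intend to measure.
2. Record three consecutive sweeps and save each with its sweep number. Include speeds below 0.3 mm/s, because the drifting spreads have a local first-sweep dip at 0.3–0.5 mm/s.
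3. Before starting the full series, clean the surfaces after those three sweeps and run a fresh aliquot on the same pins, using the full-fat spread for both. If the high first peak comes back, pin running-in alone cannot account for it. If it does not, condition the pins and retest.
4. Replicate with new aliquots, cleaning each time. Another sweep on the same loading is not a replicate.
5. For each recipe, average all the first sweeps at each speed. Do the same for the second sweeps and then the third, giving the scatter across aliquots for each.
6. Describe any drift as a change in friction. Coalescence of fat is a possible cause, but claiming it would take evidence such as microscopy of the sheared spread.

Base your comparison of the intact products on the mean first sweeps, and give the later sweeps their own panel.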